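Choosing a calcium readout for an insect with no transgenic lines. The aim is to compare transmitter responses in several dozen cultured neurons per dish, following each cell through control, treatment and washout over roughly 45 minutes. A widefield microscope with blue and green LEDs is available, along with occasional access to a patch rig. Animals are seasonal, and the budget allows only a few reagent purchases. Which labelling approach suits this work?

Use a green AM ester calcium dye, preferably Cal-520 AM. It labels a whole dish, suits your blue LED and is generally retained better than Fluo-4, which matters over 45 minutes.

Start with 5 µM and 0.02% Pluronic F-127 in saline for 45 to 60 minutes at room temperature, then wash and wait 20 minutes. Image in short, dim bouts, include vehicle-only dishes to measure drift, and finish with high potassium. Buy probenecid too, and use 1 to 2.5 mM if the dye leaks.

Fluo-4 is reasonable if you already own it, whereas Fura-2 needs ultraviolet excitation and genetic sensors could cost you a season. Save patching for confirming key results, and test retention on your first animals.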